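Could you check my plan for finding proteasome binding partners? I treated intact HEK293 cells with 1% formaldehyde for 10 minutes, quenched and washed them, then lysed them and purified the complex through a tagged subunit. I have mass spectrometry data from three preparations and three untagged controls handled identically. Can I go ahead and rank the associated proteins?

A hasty verdict that the formaldehyde ruined these samples would throw away usable data. That concern arises when 1% formaldehyde is added to proteins already purified in solution, where it can cause aggregation and disrupt assemblies within 10 minutes. Your reaction took place in intact cells and was quenched before purification. Cells tolerate this routine dose, probably because crowding restrains their proteins, so you have no reason here to lower it or change reagent.

Proceed with the usual enrichment analysis. Filter identifications to a 1% false discovery rate, remove common contaminants, and log-transform the intensities. Check that replicates agree and that the tagged subunit and known proteasome components are well recovered. Compare tagged with untagged preparations using a moderated t-test, correct for multiple testing, and rank the significant proteins by enrichment. Inspect proteins detected only in the tagged samples separately.

Describe the hits as associated with the proteasome, since co-purification does not prove direct contact, and confirm the important ones by reciprocal pull-down.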